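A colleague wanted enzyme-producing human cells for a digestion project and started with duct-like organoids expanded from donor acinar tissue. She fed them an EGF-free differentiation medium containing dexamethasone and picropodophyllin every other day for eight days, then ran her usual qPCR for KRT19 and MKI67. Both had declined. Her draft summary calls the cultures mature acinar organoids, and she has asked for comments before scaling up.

Calling these cultures mature would confuse losing ductal features and proliferation with gaining digestive enzymes. In mouse organoids, those two markers decline even when prolonged treatment is holding back Amylase and Cpa1. Dexamethasone and picropodophyllin are useful there as early triggers, and strong enzyme induction follows their removal. Human cells are untested, so she should check the schedule before expanding production.

She should set up three arms in her existing base. The main arm receives 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, followed by complete changes into medium free of both on days 4 and 6. The second keeps both throughout, and the third receives neither.

RNA from days 0, 4 and 8 should be assayed for AMY2A and CPA1, and those transcripts should determine her choice. FKBP5 on day 4 will show whether the steroid was active. She should also repeat across donors and test stimulated amylase release. For now, her summary can claim only reduced ductal and proliferation markers.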